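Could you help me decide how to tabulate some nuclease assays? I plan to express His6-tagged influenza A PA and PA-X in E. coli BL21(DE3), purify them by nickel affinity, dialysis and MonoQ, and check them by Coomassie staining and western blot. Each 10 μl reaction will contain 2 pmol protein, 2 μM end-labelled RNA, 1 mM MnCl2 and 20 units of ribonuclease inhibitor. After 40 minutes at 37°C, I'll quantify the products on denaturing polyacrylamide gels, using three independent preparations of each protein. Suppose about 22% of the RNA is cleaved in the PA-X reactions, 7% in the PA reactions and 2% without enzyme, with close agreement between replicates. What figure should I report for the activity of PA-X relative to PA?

Comparing nucleases by the fraction of substrate cleaved works best for clean, soluble enzymes acting on a stable substrate that is not appreciably depleted. RNA incubated with manganese is not perfectly stable, and the blank measures that breakdown along with any damage already present. Its 2% makes up over a quarter of the PA signal, so the raw ratio of 3.1 understates the difference. Net cleavage is 20% for PA-X and 5% for PA.

Substrate depletion could compress the ratio, but only about 4 of the 20 pmol of RNA are consumed by PA-X. A first-order correction gives roughly 4.4 instead of 4.0, which leaves the conclusion intact.

Co-purifying E. coli nucleases could also contribute, since the usual inhibitor mainly blocks the RNase A family. However, they would have to supply a substantial share of the cleavage consistently across independent preparations after two chromatography steps. Nothing here suggests that, although an identically purified catalytically inactive control would test it directly.

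Report PA-X as about fourfold as active as PA, calculated as (22 − 2)/(7 − 2), per mole of protein under these conditions. Tabulate raw cleavage (22%, 7% and 2%), net cleavage (20% and 5%) and relative activity (4.0 and 1.0), with the spread across preparations, and label the values as 40-minute endpoint measurements.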